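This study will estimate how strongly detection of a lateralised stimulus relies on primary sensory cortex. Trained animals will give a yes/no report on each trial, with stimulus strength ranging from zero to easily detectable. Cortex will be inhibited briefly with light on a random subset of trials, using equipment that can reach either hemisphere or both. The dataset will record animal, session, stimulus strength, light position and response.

We will compare contralateral, ipsilateral and bilateral inhibition, matched per site, with laser-off trials. Ipsilateral inhibition will not serve as a baseline, because it can favour "yes" while contralateral inhibition favours "no", inflating their difference.

For each animal and condition, logistic regression of response on strength will give an intercept (bias) and a slope (sensitivity). Because findings across laboratories are inconsistent, we will first test whether opposing unilateral shifts in intercept and false alarms cancel bilaterally. Only if they do will we interpret the bilateral slope reduction, which may be small, as the sensory contribution.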